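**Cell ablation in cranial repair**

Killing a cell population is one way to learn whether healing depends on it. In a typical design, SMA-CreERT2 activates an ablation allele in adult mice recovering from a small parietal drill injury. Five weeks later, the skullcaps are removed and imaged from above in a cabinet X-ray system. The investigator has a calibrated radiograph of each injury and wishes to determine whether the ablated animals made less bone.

The customary measure, total radiographic density, superimposes targeted bone, old cortex and dural new bone. The last accounts for roughly 60% of repair and largely escapes this driver, so it can mask a considerable deficit.

Instead, cut central sagittal sections that include flanking bone. Trace new bone from the cement line separately at the outer surface, leading edge and dural surface. Compare per-mouse averages, treating as primary the sites labeled in injured reporters given the same tamoxifen regimen. Expect these to be the first two, with the third serving for comparison.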